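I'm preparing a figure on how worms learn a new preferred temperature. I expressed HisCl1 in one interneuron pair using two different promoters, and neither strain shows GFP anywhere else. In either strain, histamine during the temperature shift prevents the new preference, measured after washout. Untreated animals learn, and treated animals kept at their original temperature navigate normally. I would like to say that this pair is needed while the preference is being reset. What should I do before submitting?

Go ahead with that interpretation. Highly specific drivers cause trouble when they leave learning intact, since compensation by other cells can hide a real contribution. In that case, you would take a broader line that blocks learning and remove HisCl1 from your candidate to look for recovery. Your two independent drivers each block learning already, so there is no negative result to explain. Test the training-by-histamine interaction by two-way ANOVA for each strain, show your controls and expression images, and state the requirement for the conditions you tested.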